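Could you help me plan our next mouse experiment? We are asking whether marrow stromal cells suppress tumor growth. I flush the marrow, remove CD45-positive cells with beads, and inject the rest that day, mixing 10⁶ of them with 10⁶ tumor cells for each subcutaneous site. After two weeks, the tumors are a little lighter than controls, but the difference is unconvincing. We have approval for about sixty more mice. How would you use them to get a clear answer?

Most people would double the stroma, but that may erase whatever effect you have. Suppression can be clear with a tenth as many stromal cells as tumor cells, small with matching numbers, and absent with twice as many. I would go down to 10⁵.

Leave your preparation and your 10⁶ tumor cells unchanged, since cutting tumor cells would raise the ratio. Assign twelve mice each to stromal ratios of 0, 0.03, 0.1, 1, and 2. Decide beforehand that 0.1 versus 0 is the primary comparison, and weigh the tumors at about two weeks. The 0.03 group asks whether still fewer cells work better. Keep the high groups so that you can check the pattern yourself, because its evidence is limited and other laboratories' findings are mixed.

Then plan an independent repeat of the best ratio, with equally many CD45-positive cells as a control. Save sorting and immune depletion until you have a working dose. If nothing suppresses growth, report that for these doses only.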